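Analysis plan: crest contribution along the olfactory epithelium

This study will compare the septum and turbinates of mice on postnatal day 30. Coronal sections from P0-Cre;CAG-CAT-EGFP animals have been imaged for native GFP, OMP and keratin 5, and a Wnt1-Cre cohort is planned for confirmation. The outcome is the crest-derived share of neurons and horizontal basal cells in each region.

A descendant is visible only if its reporter both recombined and remains detectable. Under either driver, CAG-CAT-EGFP may mark surrounding cells yet miss receptor neurons, a subset of which P0-Cre labels through ROSA26-lacZ. Adding Wnt1-Cre alone could simply repeat a false negative.

1. Both drivers will also be crossed to ROSA26-lacZ, which will provide the primary neuronal counts.
2. Each reporter will be tested with germline Cre for expression on day 30, and with a stage-matched Cre for recombination. Wherever labelling falls well short of 100%, negatives will be recorded as uninformative.
3. Both proteins will be detected by antibody, with cutoffs from identically processed Cre-negative tissue.
4. Sampling will span each region because labelling is clustered. Labelled marker-positive cells will be divided by all marker-positive cells, separately by animal, type and reporter.
5. Disagreement will prompt genomic PCR on sorted unlabelled cells. An intact allele will not exclude past Cre exposure.

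Crest attribution will also require checking for local Cre expression. Because findings vary among laboratories, we will establish whether the discrepancy occurs in our animals.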